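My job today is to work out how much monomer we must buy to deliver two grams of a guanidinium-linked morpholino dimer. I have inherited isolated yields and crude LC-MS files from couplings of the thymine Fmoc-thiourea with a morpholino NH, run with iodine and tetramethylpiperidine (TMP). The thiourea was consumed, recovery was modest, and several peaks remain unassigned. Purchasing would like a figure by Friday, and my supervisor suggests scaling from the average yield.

These yields arise from competition for a carbodiimide, which bulky TMP captures alongside the morpholino NH. TMP adducts become the leading side products, so scaling the average would budget for avoidable waste. I will look for them at a neutral mass of thiourea + 107.16 Da.

Then I will rerun with N-ethylmorpholine, adding amine, iodine, base and finally thiourea to dichloromethane. This tertiary base forms no stable adduct, and a large excess boosts yield while preserving Fmoc. The best loading is unsettled, so I will try 5, 10 and 20 equivalents, then divide our target moles by the plateau yield.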